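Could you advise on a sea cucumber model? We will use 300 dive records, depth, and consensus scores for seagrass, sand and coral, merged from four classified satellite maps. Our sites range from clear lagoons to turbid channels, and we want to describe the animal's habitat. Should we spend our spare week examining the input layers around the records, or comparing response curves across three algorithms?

Spend it on the layers. Their values depend on how well a place can be observed as well as on what is there. Whenever that holds, poorly observed cases look different, though the property of interest may be identical. In super-resolution microscopy, for instance, a scarce protein gives a speckled image, which probably weakens its correlation with a membrane marker even when its location is unchanged.

Murky water could do likewise by making your four maps disagree, spreading each pixel's score among classes. An animal common in channels would then seem to avoid seagrass, sand and coral alike. All three algorithms could repeat that mistake, because they share inputs. The problem is recognised on land, so treat it as a suspicion for seabeds.

A consensus value blends cover with agreement, and suitability that drops with almost every class may reflect uncertain classification. Map the largest seabed class score in each pixel, counting any classes omitted from the model. Lay it beside predicted suitability, and compare records with background points, as there is no established cutoff. If the best sites have low maxima, withhold statements about avoidance or reef edges until dive transects show what is there.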